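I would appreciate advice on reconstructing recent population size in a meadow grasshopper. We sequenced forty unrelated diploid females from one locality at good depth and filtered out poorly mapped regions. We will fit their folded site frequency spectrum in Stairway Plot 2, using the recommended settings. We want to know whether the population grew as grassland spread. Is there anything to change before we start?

Build the spectrum carefully, supply the total callable length including invariant sites, and run the recommended settings. Choosing intervals genome by genome belongs to PSMC, where splitting the first interval can either add or remove a false recent peak. There you would try the unsplit and both split patterns and retain the least spiky. You are fitting one pooled frequency spectrum, with no such first-interval setting, so that comparison does not apply. Plot the median with its confidence bands, state your mutation rate and generation time, and compare it with the grassland record.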